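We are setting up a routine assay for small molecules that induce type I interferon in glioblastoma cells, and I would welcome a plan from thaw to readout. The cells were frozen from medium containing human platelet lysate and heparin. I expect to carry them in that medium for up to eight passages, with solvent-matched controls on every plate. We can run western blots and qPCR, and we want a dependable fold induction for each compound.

What catches my eye is the human platelet lysate (hPL). It can raise phosphorylated IRF3, STAT1 and STAT2, along with IFN-β and MxA transcripts, so your controls may be running the very response you want to detect. Matching solvent cannot reveal this, and cutting hPL to 2.5% does not abolish the signalling. If a compound adds S to baseline B, you read 1 + S/B, which shrinks as B rises. Priming could also inflate some responses. I would move to fetal bovine serum (FBS) as follows.

1. Recover the vial in its familiar medium. At the first split, start a culture in 10% FBS without heparin and continue another in hPL.
2. Give the FBS culture two or three passages. How quickly activation subsides is unknown, so let the measurements decide.
3. Plate unstimulated cells at the same density in hPL, FBS, and FBS with heparin. Collect them at your intended assay times, from three independent cultures.
4. Probe for phospho-STAT1, total STAT1 and a loading control. Quantify IFN-β and MxA by 2^(−ΔΔCt), with the FBS vehicle as calibrator for every sample. Calibrating within each medium would erase the shift you are looking for.
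5. Go ahead when the FBS background stays low over successive passages, interferon clearly increases phospho-STAT1 and MxA, and transfected poly(I:C) induces IFN-β. If the background remains high, wait longer or source stock never grown in hPL.
6. Freeze a bank of adapted cells. Seed and dose in one FBS lot, with matched solvent and no hPL in the vehicle wells.

This advice rests on a single line and a single hPL product used with heparin, and the effect on screens is inferred. If your two media show equally low backgrounds and comparable responses, you can keep hPL. Whenever you use it, stay at early passages, since growth can falter by about the fifth. If you must use it despite a raised background, verify hits without it.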